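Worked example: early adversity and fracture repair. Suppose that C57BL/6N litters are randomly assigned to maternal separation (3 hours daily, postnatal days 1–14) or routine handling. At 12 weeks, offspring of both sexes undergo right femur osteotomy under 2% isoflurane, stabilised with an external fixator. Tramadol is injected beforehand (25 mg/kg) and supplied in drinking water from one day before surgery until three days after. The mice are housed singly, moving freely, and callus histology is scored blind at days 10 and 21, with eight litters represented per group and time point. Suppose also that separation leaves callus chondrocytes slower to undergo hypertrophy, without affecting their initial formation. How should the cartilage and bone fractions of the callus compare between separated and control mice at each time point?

Two routes supply bone to this callus. Periosteal bone forms directly during roughly the first one to two weeks, while cartilage near the gap appears around days 5–7, peaks around days 10–14 and is mostly replaced by day 21. Replacement depends on hypertrophic chondrocytes mineralising their matrix and recruiting vessels. Slowing hypertrophy therefore leaves cartilage production intact but delays its removal, so the difference should accumulate after the cartilage peak.

One concern is that a stiff fixator could favour direct bone formation and leave little cartilage to affect. That would require cartilage to be nearly absent, whereas externally fixed mouse osteotomies ordinarily form an appreciable amount, very roughly 10–30% of the callus at day 10. Free weight bearing provides some movement at the gap, so I would expect the endochondral route to operate.

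The other concern is that cartilage could run out in both groups before day 21. As a rough illustration, if it falls from 25% at day 12 by 2.5 percentage points daily, controls retain about 2–3% at day 21. A three-day lag would leave about 10%, whereas a one-day lag would leave about 5% and be harder to resolve. Controls approaching zero would limit sensitivity to a slight delay, but would not reverse the comparison.

At day 10, expect similar total cartilage fractions, perhaps slightly higher in separated mice, with a smaller share of that cartilage being hypertrophic. Bone fractions should be similar or slightly lower, because much of that early bone is periosteal. At day 21, separated mice should have a higher residual cartilage fraction and a lower bone fraction than controls, possibly with less complete bony bridging. The size of that difference depends on the length of the delay.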